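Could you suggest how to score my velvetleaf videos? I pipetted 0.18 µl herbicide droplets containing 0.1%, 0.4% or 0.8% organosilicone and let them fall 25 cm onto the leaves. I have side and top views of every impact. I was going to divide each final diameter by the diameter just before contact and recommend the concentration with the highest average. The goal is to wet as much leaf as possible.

Base your recommendation on wetted area, A, measured from the top views at the same time after settling. Your equal volumes and release height make those areas directly comparable.

Pipetted droplets can carry air bubbles, more often as surfactant increases. Air swells the diameter you planned to divide by, so your best spreader could receive the lowest score. The evidence for this is limited, so look for bubbles in your own pre-contact frames.

For a dimensionless score, use √(4A/π)/Dₗ, calculating Dₗ = (6V/π)^(1/3) from the liquid volume. Yours is 0.701 mm.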